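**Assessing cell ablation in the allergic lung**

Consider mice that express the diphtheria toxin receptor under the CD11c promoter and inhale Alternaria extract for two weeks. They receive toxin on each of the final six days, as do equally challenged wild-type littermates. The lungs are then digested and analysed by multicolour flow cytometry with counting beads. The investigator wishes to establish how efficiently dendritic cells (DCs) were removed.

Each count in such an experiment records the balance between cells lost and cells gained during dosing. In inflamed lung, conventional DCs can decline while CD64+ inflammatory DCs climb above control levels. Because both contribute to the MHCII+CD11c+ and CD11b+ DC gates, neither total need fall, even when depletion is effective. Efficiency must therefore be measured by subset.

1. Remove macrophages using several markers together. Rejecting all CD64+ events would also discard the expanding DCs.
2. Identify XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then resolve Mgl2+ cDC2s. Draw boundaries on inflamed controls.
3. Calculate each subset's depletion as 1 − (mean transgenic count / mean wild-type count).
4. Plot subset numbers and proportions beside the totals, looking for gains that offset losses.
5. Confirm that cDC1s, plasmacytoid DCs and alveolar macrophages fell. Their persistence suggests true failure.

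Evidence for this offset is confined to one strain, model and time point, so step 4 is needed in every new system.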